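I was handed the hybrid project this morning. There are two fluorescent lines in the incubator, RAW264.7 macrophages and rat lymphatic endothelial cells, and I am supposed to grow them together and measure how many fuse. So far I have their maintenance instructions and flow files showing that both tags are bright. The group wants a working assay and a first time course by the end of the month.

My instinct is to keep everything well fed, but maintenance recipes are designed for growth. These cells barely fuse in 10% serum, so I could get beautiful monolayers and an empty gate. Frequently refreshed endothelial medium would probably do the same, though I would need a pilot to know. Several days without serum should buy me upwards of ten times the signal.

So they get 5% FBS for one night, just to stick down. I'll plate one macrophage per 2.5 endothelial cells, close enough to touch. In the morning I'll do three rinses in calcium- and magnesium-free DPBS, then change to low-glucose DMEM with 1% BSA, using the low-endotoxin, fatty-acid-free grade. I'll take sister wells daily for five days and resist adding serum or growth factors back.

My readout is the percentage of live, endothelial-tagged singlets that also carry the macrophage tag. Wells left in 10% FBS should stay low.

What could fool me? Hungry endothelial cells may die and get eaten. I need starved monocultures for viability, a harvest-time mixture for background, and images showing both tags filling cells with multiple intact nuclei.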